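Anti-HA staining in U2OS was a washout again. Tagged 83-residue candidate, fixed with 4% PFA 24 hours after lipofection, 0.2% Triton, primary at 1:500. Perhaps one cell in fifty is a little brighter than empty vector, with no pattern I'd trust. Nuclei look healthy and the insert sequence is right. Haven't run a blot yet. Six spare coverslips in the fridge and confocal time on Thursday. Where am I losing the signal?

Most likely there is little protein to stain, through poor transfection or rapid turnover, but you need the blot to tell. Transfect now with a tenth of the DNA as GFP plasmid, and include a known HA-tagged protein for both blotting and staining. Lyse directly in SDS buffer and use a Tricine gel, 0.2 micron PVDF and a short transfer.

1. If few cells are green, delivery is the problem. Use cells at 70 to 80% confluence and titrate the lipid.
2. If GFP and the HA control work but your band is missing, suspect turnover. Include a well given 10 micromolar MG132 for four to six hours. If that fails, check the Kozak context and move the tag to the other end.
3. If you get a band but no staining, the peptide is probably washing out or masked. Compare 0.05% saponin after PFA with cold methanol fixation for ten minutes.
4. If the HA control doesn't stain either, check the secondary and try another primary.

Meanwhile, stain two spare coverslips, ideally candidate and empty vector, at 1:100 overnight in the cold, using saponin throughout if they haven't seen Triton. Check them on a widefield microscope before Thursday. If they are still blank, spend the confocal session on the fresh transfections with and without MG132.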